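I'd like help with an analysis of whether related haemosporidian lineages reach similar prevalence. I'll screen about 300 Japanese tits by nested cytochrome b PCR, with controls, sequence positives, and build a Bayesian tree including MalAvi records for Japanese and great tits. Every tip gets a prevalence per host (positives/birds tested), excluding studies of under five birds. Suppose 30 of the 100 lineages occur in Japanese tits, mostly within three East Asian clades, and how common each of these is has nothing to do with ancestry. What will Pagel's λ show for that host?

If this analysis misled you despite clean PCR controls and a sound tree, the likeliest culprit would be giving every tip a prevalence. Seventy lineages get zero for Japanese tits, while the 30 nonzero values sit mostly in three clades. Relatives then resemble each other through shared presence or absence, which may simply reflect geography, and λ cannot distinguish that from similar prevalence.

Is that enough to matter? If the standard deviation among the 30 roughly equals their mean, presence versus absence supplies about 40% of the total variance. If a few dominant lineages make it twice the mean, that falls to about 15%. Strong skew could therefore weaken the effect, but whole clades of identical zeros still favour a high λ.

So I would expect λ well above zero, and probably significant, even though ancestry has no bearing on how common the lineages present are. To answer your question, prune the tree to the 30 lineages found in Japanese tits and fit λ to their logit prevalence, or use a phylogenetic binomial model on the counts. That should give a signal near zero, with a wide interval. Analyse presence separately as a binary trait.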